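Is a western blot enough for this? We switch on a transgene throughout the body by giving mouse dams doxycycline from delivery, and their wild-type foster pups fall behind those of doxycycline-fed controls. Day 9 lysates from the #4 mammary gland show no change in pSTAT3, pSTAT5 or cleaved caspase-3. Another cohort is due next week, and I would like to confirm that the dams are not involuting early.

Blotting only #4 is customary, but it can miss involution elsewhere. Thoracic #3 glands can regress while #4 markers stay normal, and pups depend on all five pairs.

Take both positions from every new dam. Freeze one side, removing muscle from #3 and the lymph node from #4, and fix the other. Never pool lysates. Compare groups within each position, looking for raised pSTAT3 and cleaved caspase-3, reduced pSTAT5, and alveolar loss in sections. How often positions disagree is unknown, so for now write "involution was not detected in #4."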